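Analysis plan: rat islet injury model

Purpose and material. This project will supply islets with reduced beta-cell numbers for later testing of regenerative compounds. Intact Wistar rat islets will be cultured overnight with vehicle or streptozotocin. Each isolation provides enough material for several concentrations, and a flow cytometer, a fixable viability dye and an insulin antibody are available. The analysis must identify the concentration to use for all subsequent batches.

We will measure non-beta survival alongside beta-cell survival at every concentration. GLUT2 uptake does not guarantee selectivity: in mouse islets over 16 hours, about 1 mM is selective, whereas 1.5 mM kills nearly everything. Those thinly supported figures may not transfer to rats. After pooling shed cells with dispersed islets, we will divide each type's living percentage of all cells, dead included, by its vehicle value, checking recovery with beads. We will accept a concentration only if beta-cell survival falls while non-beta survival remains near one, and go lower if both fall.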